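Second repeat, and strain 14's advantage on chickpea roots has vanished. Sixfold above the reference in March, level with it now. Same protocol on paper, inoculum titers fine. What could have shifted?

My first suspect is strain 14 changing through subculture, which titers wouldn't reveal. Check the raw counts first, though: did 14 fall, or did the reference rise?

1. If 14 fell, restreak the oldest freezer stock, look for colony variants and confirm its identity.
2. If the reference rose, check its stock too. It may simply have done badly in March.
3. If both moved, suspect seed lot, substrate, temperature or watering, and restore March conditions where possible.
4. If counts are erratic, standardize culture age and root washing, which drift between operators.

The quickest test is old and current stocks of both strains side by side, with six to eight plants each, on March seed if any remains. If the original stock also ties, treat the sixfold advantage as unconfirmed.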